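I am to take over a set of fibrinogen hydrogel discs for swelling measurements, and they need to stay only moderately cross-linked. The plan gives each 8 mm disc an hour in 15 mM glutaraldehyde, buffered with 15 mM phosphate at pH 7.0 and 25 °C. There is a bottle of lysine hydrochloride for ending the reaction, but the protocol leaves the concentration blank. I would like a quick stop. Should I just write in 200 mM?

More lysine would also give me more salt, and that salt holds back the colored product. Without protein, this mixture colors quickest at about 50 mM, while 200 mM is slower than 20 mM. I shouldn't claim the same order inside my discs, where it isn't established. Nor should I expect a clean stop, since solution color puts roughly a quarter of the glutaraldehyde still there after half an hour. I'll write in 50 mM from stock adjusted to pH 7.0, quench for 30 minutes at 25 °C, log 90 minutes of cross-linking, and try a wash afterward.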